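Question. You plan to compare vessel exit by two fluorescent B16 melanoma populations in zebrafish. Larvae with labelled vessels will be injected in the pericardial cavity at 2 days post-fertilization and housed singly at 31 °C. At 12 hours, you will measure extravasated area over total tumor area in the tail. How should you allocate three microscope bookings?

Model answer. Each graft is judged at one time, which can mislead if an effect has room to develop and recede beforehand. In yolk, B16 burden can climb for three days and collapse at 5 to 6 days post-fertilization, possibly through host immunity. Other yolk grafts stay flat or shrink, and labs disagree, so growth studies need checking by daily imaging at two sites.

These larvae, however, are scored 12 hours after pericardial injection. That precedes substantial division and comes days before the possible collapse. The ratio therefore reflects vessel exit, and no bookings need go to a growth curve.

Use them for three independent experiments, each containing both populations. Stagger the injections so that every larva is imaged at 12 hours, calculate its extravasated fraction, and compare the populations within each experiment.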